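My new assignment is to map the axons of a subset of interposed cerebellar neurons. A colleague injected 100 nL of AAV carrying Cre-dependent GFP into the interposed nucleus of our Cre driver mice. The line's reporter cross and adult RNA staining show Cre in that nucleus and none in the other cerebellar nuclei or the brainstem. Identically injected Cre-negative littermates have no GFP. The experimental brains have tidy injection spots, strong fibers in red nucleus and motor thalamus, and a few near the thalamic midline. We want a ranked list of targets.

The usual approach is to verify the injection spot and credit all labeled axons to it, and its flaw is that virus can travel beyond the visible spot. With AAV1-Cre in a reporter mouse, parabrachial neurons can be infected, probably by way of the superior cerebellar peduncle. A trace of Cre switches them on, and their targets join the apparent cerebellar map.

That requires parabrachial neurons to be able to express the label. Here the mouse supplies the Cre, and its brainstem has none. Any virus reaching those neurons stays silent, and the blank littermates show that this dose gives no detectable expression without Cre. The flaw does not apply, so I can map these brains normally.

First, I will register the sections to the atlas and plot the GFP cell bodies, so that I know which part of the interposed nucleus each injection sampled.

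Second, I will image every brain at fixed settings that avoid saturation, using the littermates to set the background threshold.

Third, I will follow the axons out through the peduncle and separate smooth passing fibers from branching arbors with boutons. Only regions with arbors will count as targets, and the midline fibers get the same test as the rest.

Fourth, I will measure the labeled arbor area in each region and divide it by the total across regions in that mouse, which reduces the influence of injection efficiency.

Finally, I will rank the regions by their mean share and show each animal's value.

If the midline fibers form arbors, they go on the list as a minor projection of these interposed neurons. I will describe all the entries as anatomical projections, since GFP-filled boutons alone do not demonstrate working synapses.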